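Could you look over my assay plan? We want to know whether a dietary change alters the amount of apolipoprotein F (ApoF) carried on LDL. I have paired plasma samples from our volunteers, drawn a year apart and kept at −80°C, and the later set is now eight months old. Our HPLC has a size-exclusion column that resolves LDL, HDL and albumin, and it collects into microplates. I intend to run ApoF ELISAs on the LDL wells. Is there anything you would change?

Extend the ELISA past albumin. Over months at −80°C, ApoF leaves LDL and elutes near 96 kDa, so LDL wells alone would understate both visits, especially the earlier one, mimicking a diet effect.

Calibrate with size standards, confirm that the 96 and 470 kDa peaks separate, and total concentration times volume within each peak. Then calculate:

**Original LDL-bound ApoF = LDL peak + 96 kDa peak.**

Omit the 470 kDa HDL-associated pool, which appears stable. Exact individual recovery is unproven and your storage times differ, so confirm any apparent change using fresh draws.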